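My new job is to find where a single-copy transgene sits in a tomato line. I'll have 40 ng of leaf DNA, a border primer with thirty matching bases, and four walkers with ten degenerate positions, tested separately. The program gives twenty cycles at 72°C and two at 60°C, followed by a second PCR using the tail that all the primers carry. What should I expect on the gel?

I have a scarce target that is one lucky event away from being amplifiable, amid plentiful competitors that are two away. In that arrangement, a head count predicts the winner badly. The less likely the event, the more heavily the competitors pay for needing it again.

For me, the luck is a walker priming. If I use 0.5 µM walker, any one variant is present at only about half a picomolar, although partial matches help. Border strands build up for twenty cycles and then need one hit, while the rest of the genome needs two in quick succession. That is probably why this design works in maize. If I assumed that the genome must swamp my target, I might throw away the very band I want.

With only two permissive cycles, I'll provisionally expect discrete bands to be junctions. It's only a suspicion, since the support comes from a multicopy transposon, and a single-copy target may give more background.

I'll set up border-only, walker-only and combined tubes, dilute each 25-fold, and reamplify for 26 cycles. Bands should be confined to the combination, and their clones should read from the primer through the remaining transgene into tomato DNA. If the walker-only lane has bands, I'll try one permissive cycle first, and nest only if they persist.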